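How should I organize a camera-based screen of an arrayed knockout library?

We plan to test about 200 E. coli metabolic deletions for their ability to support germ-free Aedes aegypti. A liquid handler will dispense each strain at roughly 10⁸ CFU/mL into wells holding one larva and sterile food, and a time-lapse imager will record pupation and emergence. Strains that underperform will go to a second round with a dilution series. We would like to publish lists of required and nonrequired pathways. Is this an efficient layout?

Move the low dose into round one. As planned, a strain whose defect disappears at high density passes the first round and never reaches your dilution series, so nothing downstream can expose the error.

This happens with the β-oxidation knockouts ΔfadE and ΔfadH in MG1655 when larvae eat sterile fish food. At your dispensing density they produce wild-type numbers of adults. From a small inoculum, expect only about half to two-thirds of larvae to make it, even though the bacteria multiply and colonize. It is not known how far this extends to other pathways or diets, so compare doses across your library.

1. Calibrate with the parent strain. Set the handler to deliver a nominal 10³ CFU/mL in the well, and plate what it actually dispenses. If the parent does not give reliable development, increase the dose.
2. Run every deletion at the calibrated dose, keeping 10⁸ CFU/mL as its comparison. Include the parent at both densities, plus wells with no bacteria.
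3. Give each larva the same ration. Daily scoring for 14 days is workable. Have the imaging record deaths, arrested larvae and timing as well as the fraction emerging.
4. Set up companion wells for CFU counts from water over time and from larvae, including fourth instars. A camera cannot tell absent bacteria from unhelpful ones, and ΔfadE reportedly fails to colonize from a reduced inoculum under other conditions.
5. Sort the strains. Those that fail only at low dose with normal counts stay in the low-dose assay and go on to complementation. Those with low counts need growth or colonization resolved, starting with an intermediate dose, before you assign a metabolic role. Those that behave alike at both doses show no sign of masking.

Treat any strain that cannot divide in the wells separately, because a small inoculum is not a fair test of its metabolism.

Reprogram the first round for both densities, and put nothing on the nonrequired list from the dense plates alone.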